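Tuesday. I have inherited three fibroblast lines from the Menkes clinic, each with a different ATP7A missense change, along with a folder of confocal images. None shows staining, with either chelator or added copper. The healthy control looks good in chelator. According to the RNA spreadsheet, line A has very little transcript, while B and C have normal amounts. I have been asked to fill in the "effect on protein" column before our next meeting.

My impulse is to write "degraded" three times. But what do these pictures measure? The healthy control is also nearly dark in copper, simply because its ATP7A has left the trans-Golgi network. A mutant unable to gather there would look dark all the time, even at full abundance.

So all three go down as unresolved. A probably does lack protein, given its RNA. For B and C, my working guess is dispersed protein. The evidence behind that guess is slim, and a Western blot will test it directly.

I will run all three beside healthy and ATP7A-deleted lysates, with matched loading. A full-strength band earns the entry "fails to concentrate in the Golgi". I won't write "plasma membrane" without surface labelling.

For any faint band, I need to sequence RT-PCR products across the mutated exon, because the spreadsheet totals could hide skipping. Only low protein with normal RNA would make me suspect instability, and then I would look for more protein at 30 °C than at 37 °C. I'll thaw the cells today.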